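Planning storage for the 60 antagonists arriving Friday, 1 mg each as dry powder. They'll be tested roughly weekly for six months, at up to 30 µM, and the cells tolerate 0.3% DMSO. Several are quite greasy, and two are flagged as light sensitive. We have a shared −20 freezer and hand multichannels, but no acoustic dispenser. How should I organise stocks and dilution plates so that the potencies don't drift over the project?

Use single-use DMSO aliquots, since water uptake and precipitation are the main risks.

1. Spin the vials and dissolve to 10 mM in anhydrous DMSO (250 µL at molecular weight 400), sonicating if needed. This gives 30 µM at exactly 0.3%.
2. Dispense 5 µL into 30 sets of polypropylene plates, keeping the remainder as backup. Foil-seal and freeze in bags with desiccant, away from the door.
3. Handle the light-sensitive pair in dim light and amber tubes.
4. Each week, warm one plate before unsealing, mix, and dilute serially in DMSO.
5. Dilute into assay buffer just before use, matching DMSO throughout. Check greasy compounds for precipitate, and lower their top dose if needed.
6. Track a reference antagonist every run, checking against fresh powder if potency shifts threefold.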